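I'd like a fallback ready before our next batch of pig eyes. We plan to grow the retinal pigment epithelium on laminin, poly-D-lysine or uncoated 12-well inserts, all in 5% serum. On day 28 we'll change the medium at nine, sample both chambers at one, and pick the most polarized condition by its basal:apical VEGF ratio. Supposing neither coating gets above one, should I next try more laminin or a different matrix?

Consider first what such a result would have measured. You are inferring how cells are organized from what accumulates some distance away, and your treatment lies along the route. A treatment in that position has two ways to move the score: it can change the cells, or it can change how much of their output you recover. The score cannot tell you which happened.

Your coatings lie under the cells, on VEGF's way to the lower chamber, and nine to one is only four hours. Under those conditions, correctly polarized porcine cultures can give level or apically skewed readings while uncoated inserts look better. Retention in the coating is one untested explanation, and too little time for apical clearance is another. Shopping for a new matrix could cost you a month on a defect that the cells don't have.

So change the readout next, using those same cultures. Fix the membranes on day 28 in 4% paraformaldehyde for 30 minutes, cryoprotect through graded sucrose, and stain 10 µm frozen cross-sections for the basolateral marker BEST1. At about 63×, measure summed fluorescence over signal area for each face, then divide basolateral by apical. An index above one indicates correct polarity, and its mean across donors should set your ranking. You can also extend the VEGF collection to about 24 hours and correct for chamber volumes, but that isn't proven to remove the coating effect, so don't let it overrule BEST1.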